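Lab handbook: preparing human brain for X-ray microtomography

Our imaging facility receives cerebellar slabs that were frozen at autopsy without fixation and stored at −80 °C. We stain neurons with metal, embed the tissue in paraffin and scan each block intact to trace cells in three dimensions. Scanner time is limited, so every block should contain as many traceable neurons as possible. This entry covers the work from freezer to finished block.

Keep the staining jar in an ice-water bath for the whole 30-day Golgi-Cox impregnation. Thawed, unfixed brain digests itself when warm, probably before the stain penetrates. The usual room-temperature incubation may reveal only about a quarter as many neurons, and no scan setting will recover the rest.

1. Prepare 1% each of mercuric chloride, potassium dichromate and potassium chromate, following local rules for these toxic salts. Chill the solution first so that it cannot warm the tissue. Avoid silver nitrate variants, which tend to label vessels in the cold.
2. Thaw each slab just enough to trim it to 3 mm, and immerse it promptly to limit decay. Include a spare piece for checking.
3. Seal the jar, keep it in ice water in darkness, and replenish the ice throughout, including weekends. A 4 °C refrigerator is a reasonable second choice.
4. Renew the solution on days 1, 8, 15, 22 and 28, always with chilled stock so that the tissue stays cold.
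5. Remove the slabs on day 30. Cold slows filling, so stopping halfway gives similar cell numbers but fewer spines and branches.
6. Put the spare in 30% sucrose for three days and cryosection it at 100 µm. By light microscopy, measure somata per field, spines per 100 µm and Sholl intersections. Judge completion by spines and branching, because soma counts level off earlier.
7. Embed the other slabs in paraffin and scan them. Exclude vessels when tracing, since some stain in unperfused tissue. Confirm separately that the scanner resolves spines before counting them.

Expect somewhat shorter visible dendrites in exchange for many more neurons and spines. If full reach matters, compare a warmer piece from the same donor, region and depth. The evidence is limited and mainly cerebellar, and the benefit is not established for fresh or previously fixed tissue.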